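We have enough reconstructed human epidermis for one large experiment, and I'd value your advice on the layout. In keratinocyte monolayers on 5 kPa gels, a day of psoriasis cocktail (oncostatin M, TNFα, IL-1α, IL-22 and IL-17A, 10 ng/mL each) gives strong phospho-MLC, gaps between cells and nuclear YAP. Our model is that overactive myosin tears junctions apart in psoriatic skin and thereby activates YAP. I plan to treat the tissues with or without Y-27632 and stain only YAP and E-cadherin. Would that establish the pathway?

It would not, and the most valuable change is to stain phospho-MLC in the tissue itself. Your cocktail can reduce it in stratified epidermis within a day, although it increases in monolayers across soft and stiff gels. Junctions fail and YAP enters nuclei either way, so your two stains could seem to confirm overactive myosin while its phosphorylation was falling.

First, spend a few untreated tissues on a baseline. Look for basal cytoplasmic phospho-Ser19 and for phospho-Thr18/Ser19 along spinous and granular borders. Since the cocktail undermines junctions and differentiation, plan for interrupted borders and less of both signals. That explanation is tentative, and the decrease has little independent confirmation.

Second, run a small pilot with independent cultures to settle direction and size before committing the rest. At 24 hours, measure average epidermal signal, remove background and normalize to untreated tissue. Follow with layer measurements and border scoring. Normalize accompanying monolayers to their own controls. If they brighten and the tissue induces CCL20 or IL-36γ, a tissue decrease is unlikely to reflect inactive cytokines.

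Third, harvest the main experiment at 24 and 48 hours, since junctional protein loss is plainer later. Add β-catenin and keratin 10 to your panel, and rely on protein because junction transcripts may hold steady. For YAP, divide nuclear by neighboring cytoplasmic mean intensity after correcting both for background.

Fourth, revise the drug arms. Y-27632 and blebbistatin can each break junctions and drive YAP into monolayer nuclei without cytokines, so test every drug alone too. Add the ROCK2 inhibitor KD025 at 20 μM. Expect better junctions and less nuclear YAP without a clear shift in diphosphorylated MLC, which would argue against rescue through reduced myosin phosphorylation. Off-target action would remain possible.

Finally, limit your conclusion to this cocktail and the times measured. Claiming that junctions are torn apart would require mechanical measurements.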